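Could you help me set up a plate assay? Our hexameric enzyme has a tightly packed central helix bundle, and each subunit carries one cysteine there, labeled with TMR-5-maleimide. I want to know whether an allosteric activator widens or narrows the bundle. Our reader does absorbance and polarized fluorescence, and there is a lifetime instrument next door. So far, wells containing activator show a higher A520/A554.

Judge the spacing by anisotropy, comparing wells at about 0.05 and 0.5 dye per subunit. Energy transfer between identical dyes (homo-FRET) depolarizes emission, so widening raises the heavily labeled sample's anisotropy toward the sparse value. Confirm that the sparse value stays steady and that lifetimes match across samples, because quenching also raises anisotropy.

Your 520 nm band comes from stacked dye pairs. With almost no linker, these dyes need room to align, so a loosening bundle can stack more of them while widening. Use that ratio only as a marker calibrated against known states.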